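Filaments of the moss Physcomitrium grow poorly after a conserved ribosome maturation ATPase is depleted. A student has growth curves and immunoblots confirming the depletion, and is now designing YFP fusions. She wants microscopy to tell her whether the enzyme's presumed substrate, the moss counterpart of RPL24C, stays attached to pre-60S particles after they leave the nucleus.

Write background-subtracted cytosolic intensity as I = k(F + B), where F and B are the free and particle-bound reporter concentrations and k is constant at fixed settings. Depletion gives ΔI = k(ΔF + ΔB). Retention makes ΔB positive, but a larger loss of free protein makes ΔI negative.

This ambiguity matters for the substrate. Arabidopsis RPL24C-YFP starts strongly cytosolic and fades during a release block, opposite to the yeast and human pattern.

Since F cannot fall by more than its starting value, a nearly empty cytosol leaves little room for masking. She should therefore tag a nucleolar shuttling factor released only after the substrate, starting with the moss equivalent of YFP-NOG1-1. After checking that its cytosolic baseline is low, she should score a rise in I beyond the variation among controls.

That dependency is borrowed from yeast, and plant imaging support is sparse. To verify it in moss, she should analyze gradient-purified cytosolic 60S particles by mass spectrometry, normalize to total signal, and look for enrichment of the RPL24C, NOG1-1 and BUD20 counterparts.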